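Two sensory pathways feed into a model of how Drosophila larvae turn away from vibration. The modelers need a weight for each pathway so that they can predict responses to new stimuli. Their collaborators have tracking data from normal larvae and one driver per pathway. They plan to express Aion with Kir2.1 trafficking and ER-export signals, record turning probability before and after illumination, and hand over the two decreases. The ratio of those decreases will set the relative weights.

Consider a simple additive model in which normal turning is R + C, where C is one pathway's contribution. Suppose the construct disables a fraction f of that pathway before illumination, and light removes a fraction s of what remains. Then:

Unlit turning = R + C(1 − f).

Lit turning = R + C(1 − f)(1 − s).

Measured decrease = C(1 − f)s.

If half the pathway is already disabled, its weight is halved, however many larvae are tracked. Drivers differ in strength, so f need not cancel in the ratio. The experiment must bring f near zero and s near one.

1. Limit f through the vector. Build this Aion construct at 5xUAS, for example in pUAST-attB at attP2. That level can provide inhibition, whereas 20xUAS can compromise unlit behavior. This is known from just one neuron type, and high expression does not invariably cause trouble. For KCR1 with the same signals, begin with validated 20xUAS lines, as 5xUAS remains untested.

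2. Check f for each driver. Driver-only and effector-only controls estimate R + C, so their excess over retinal-fed, unlit experimental larvae estimates Cf. If there is a difference, first remove stray light, which slow channels integrate over minutes. Deliver 595 nm closing light and track again. Reduce expression if the difference survives.

3. Check s and reversibility. Record turning before opening, after about 5 seconds at 460 nm and 8 mW/cm², and after closing. Compare the inhibition with that from GtACR1 or Kir2.1 under the same driver.

4. If s is small, confirm adequate retinal and light before increasing UAS number at the same landing site, then recheck f. The mammalian Kv2.1 soma-targeting motif is no dependable shortcut in larvae.

5. Fit the weights using the lowest tested expression that preserves normal turning, inhibits adequately, and permits recovery.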